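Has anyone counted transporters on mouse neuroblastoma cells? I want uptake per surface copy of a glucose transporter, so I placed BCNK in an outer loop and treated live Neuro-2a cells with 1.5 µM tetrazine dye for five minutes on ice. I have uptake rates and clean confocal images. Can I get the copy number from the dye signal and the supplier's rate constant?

That would probably inflate uptake per transporter. Unlike reactions in solution, cell-surface labeling tends to sprint for a couple of minutes and then drag, reaching perhaps 20%. Heat, time and additional dye offer limited gains, and overdosing harms cells.

Add a cytoplasmic eGFP. Determine molecular brightness for it and for dye pre-reacted with BCNK through fluorescence correlation spectroscopy. Membrane count rate divided by brightness gives each number; divide eGFP's by 0.8 for dark copies. Dye over corrected eGFP is the fraction you labeled. Evidence across labs is mixed, so establish this value in Neuro-2a yourself.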